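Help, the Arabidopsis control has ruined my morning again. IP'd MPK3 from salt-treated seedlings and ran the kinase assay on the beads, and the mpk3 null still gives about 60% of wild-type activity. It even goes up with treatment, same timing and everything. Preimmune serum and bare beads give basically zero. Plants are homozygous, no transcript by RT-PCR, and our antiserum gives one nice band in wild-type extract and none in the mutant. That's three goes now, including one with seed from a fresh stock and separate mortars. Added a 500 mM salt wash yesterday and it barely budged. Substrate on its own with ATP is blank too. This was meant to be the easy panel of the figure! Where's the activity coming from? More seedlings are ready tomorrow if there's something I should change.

My bet is MPK6, possibly with some MPK4. Both are activated by salt and phosphorylate the usual substrates, and an antiserum that is specific on a denaturing blot can still capture a folded relative. Your controls fit this: the activity needs the immune serum but not MPK3, and antibody binding easily survives 500 mM salt. A different kinase recognised by the serum is the less likely alternative.

Here is what I'd do tomorrow:

1. IP from treated wild type and mpk3, keeping the inputs and splitting the beads between assay and blot. Freeze spare tissue.
2. Probe with anti-phospho-p44/42 ERK, which detects active plant MAPKs, and with anti-MPK6. MPK6 runs at about 46 kDa, MPK3 at 43 and MPK4 just below. Use a light-chain-specific or conformation-specific secondary so the heavy chain doesn't hide them. MPK6 in the mutant IP would largely settle it.
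3. If you have an MPK6-specific antibody, deplete some extract with it twice before the MPK3 IP. The mutant's activity should collapse. Check that MPK3 remains in the depleted wild-type extract.

If the blots are uninformative, run the IPs on an in-gel kinase assay with about 0.25 mg/ml myelin basic protein, which gives you the size of the active kinase.

The lasting fix is an affinity-purified antibody against a unique MPK3 terminal peptide, validated by IP kinase assay in your null. These are available commercially. Meanwhile, try three and ten times less serum, which may favour MPK3. I wouldn't wash harder or subtract the mutant signal, since MPK6 activation can increase when MPK3 is missing. The double null is embryo lethal, so that control is out too.

For the figure, the quickest fallback is a phospho-ERK blot of total extracts across the salt time course, using wild type, mpk3 and ideally mpk6. Load about 20 µg and run a 10% gel long to separate the bands.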